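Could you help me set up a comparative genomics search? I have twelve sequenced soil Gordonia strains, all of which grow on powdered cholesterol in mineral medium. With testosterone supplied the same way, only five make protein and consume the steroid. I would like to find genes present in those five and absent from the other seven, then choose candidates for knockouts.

Confirm the seven negatives first, because mislabelled strains would misdirect the gene search. A bacterium can use cholesterol unaided yet need a carrier for testosterone, despite testosterone's greater solubility.

Regrow each on testosterone alone, with methyl-β-cyclodextrin and, separately, with tyloxapol, using tolerated doses. Include both carriers, since either may succeed where the other fails. Give every treatment its own steroid-free and cell-free controls. Move a strain into the positive group if any treatment reproducibly gives net growth and testosterone loss. Then compare genomes, treating the remaining negatives as provisional.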